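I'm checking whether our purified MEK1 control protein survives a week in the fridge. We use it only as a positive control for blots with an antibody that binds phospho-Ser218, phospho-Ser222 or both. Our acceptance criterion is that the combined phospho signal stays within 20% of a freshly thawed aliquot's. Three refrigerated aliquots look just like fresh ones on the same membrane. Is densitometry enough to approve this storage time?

Densitometry is the usual test, and its weakness with this antibody is that doubly phosphorylated protein can lose a phosphate and still bind. That matters when you infer kinase activity or a drug response from the band. Your criterion is the combined signal itself, so the blot measures exactly what you need.

Load equal volumes within the linear range, subtract background, and divide each refrigerated aliquot's signal by the fresh mean. If the ratios lie between 0.8 and 1.2, allowing for replicate scatter, approve a week's storage for this use.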